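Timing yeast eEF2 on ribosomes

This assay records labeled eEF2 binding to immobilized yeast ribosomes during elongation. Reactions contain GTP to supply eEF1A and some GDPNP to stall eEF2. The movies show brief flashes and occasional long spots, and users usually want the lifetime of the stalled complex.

Measure at least three GDPNP:GTP ratios before quoting a lifetime.

1. Hold total nucleotide constant and include GTP alone, so that only competition changes.
2. Fit two exponentials to each condition and correct for bleaching. Leave the slow lifetime and fraction free, because extra analog may lengthen stalls as well as multiply them.
3. Compare trends. A rising fraction alone fits an intrinsic lifetime. A rising lifetime suggests that bound eEF2 escapes by swapping analog for GTP, so quote it with its ratio.

Such swapping is inferred from bacterial EF-G kinetics, which is why eEF2 needs its own test.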